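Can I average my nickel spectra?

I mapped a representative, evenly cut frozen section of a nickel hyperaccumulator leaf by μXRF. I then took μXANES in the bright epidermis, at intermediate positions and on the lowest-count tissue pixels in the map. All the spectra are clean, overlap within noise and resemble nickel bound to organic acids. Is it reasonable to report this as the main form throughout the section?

Your lowest-count tissue pixels gave clean spectra, and that settles it. Agreement on and off hotspots misleads when dilute tissue is too weak to measure, so that the supposed background points are actually moderately enriched. You would then need to compare hotspots with bulk XANES. Here your points run from the bottom of the concentration range to the top, leaving no dilute pool unsampled. Go ahead and average the normalized spectra, fit them against your calibrated standards, and report that nickel is mainly bound to organic acids throughout the section.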